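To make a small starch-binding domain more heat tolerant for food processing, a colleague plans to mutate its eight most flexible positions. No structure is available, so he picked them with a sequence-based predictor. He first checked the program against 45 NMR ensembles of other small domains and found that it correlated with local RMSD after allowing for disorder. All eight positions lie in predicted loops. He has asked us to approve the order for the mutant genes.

Hold the order until the program has been compared with a rule scoring predicted coil 3, strand 2 and helix 1. Choosing eight sites assumes it can tell one loop residue from another. His check could be passed just by finding loops, which tend to vary more even in well-ordered domains.

Generate the rule with PSIPRED for all 45 sequences. In each domain, obtain both methods' Spearman correlations with RMSD averaged over sliding ten-residue fits, using mean ranks for ties. Take program minus rule, report the median difference, and run a Wilcoxon signed-rank test. Score CABSflex from one model per domain for perspective, remembering that about 0.7 is excellent even with a structure. Because his choices are all in loops, also check the correlation among coil residues alone.

If the program shows an advantage, use its shortlist while expecting some misses. Otherwise, these eight have no demonstrated priority, and he should spread the mutations across the loops. Either way, only stability measurements will show whether a mutation helps.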